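A plant biologist naturally assumes that a glowing cell has switched on the reporter gene. However, some mCherry protein meant for an internal membrane network stays free and seeps into neighbouring root cells, lighting them diffusely. A stable label can thus appear without the state it signifies, and its pattern may be more informative than its presence.

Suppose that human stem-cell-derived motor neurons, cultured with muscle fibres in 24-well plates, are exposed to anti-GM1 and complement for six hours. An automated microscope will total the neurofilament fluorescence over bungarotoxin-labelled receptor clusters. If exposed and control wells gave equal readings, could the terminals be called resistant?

The inference again runs from a persistent protein to a condition it needn't reflect, which tends to produce false positives. Fluorescence means intact terminals here no more surely than it meant gene activity in the root. In mice at six hours, this injury can fragment neurofilament while leaving it in place. Cultured terminals may do the same, so apparent resistance could conceal extensive damage.

Inspect exposed and control wells at high magnification to settle this. If fragments are present, choose at least 100 clusters per condition by bungarotoxin and score their terminals blind as continuous, fragmented or absent. Compare the percentage with normal, continuous branching across independent cultures, treating fragmented terminals as injured.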